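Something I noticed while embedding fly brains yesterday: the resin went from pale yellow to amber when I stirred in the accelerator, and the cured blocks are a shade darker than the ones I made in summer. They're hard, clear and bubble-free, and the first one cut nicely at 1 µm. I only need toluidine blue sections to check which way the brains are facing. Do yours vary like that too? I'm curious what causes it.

That variation is normal for epoxy, and hard, clear blocks that cut well are fine for your toluidine blue sections.

The colour comes from the amine accelerator reacting with the anhydride hardeners to form traces of coloured products, particularly with DMP-30 and NMA. Accelerator also yellows as it oxidises, so a bottle that has aged since summer is the likeliest reason for the darker shade. A different lot, slightly more accelerator or a longer or warmer cure can do the same.

Keep the bottles tightly capped and dry, and replace the accelerator if blocks start curing soft or tacky. For now, carry on cutting.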